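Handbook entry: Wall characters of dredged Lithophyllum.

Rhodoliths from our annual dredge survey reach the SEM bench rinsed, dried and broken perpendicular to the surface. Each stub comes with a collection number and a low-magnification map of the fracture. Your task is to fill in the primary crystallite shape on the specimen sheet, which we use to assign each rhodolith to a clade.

Score shape in the hypothallus, where rhomboidal plates are most regular.

1. Find the basal layer or prostrate cells covering an old conceptacle, because perithallus and usually epithallus look misleadingly granular.
2. View the outermost wall between filaments face-on in several cells, because plate edges imitate rods.
3. Write down the tissue, because grains elsewhere neither cancel hypothallial rhomboids nor establish a granular type.
4. Check the procedure against a sequenced specimen, because evidence is slight and other laboratories have had inconsistent results.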